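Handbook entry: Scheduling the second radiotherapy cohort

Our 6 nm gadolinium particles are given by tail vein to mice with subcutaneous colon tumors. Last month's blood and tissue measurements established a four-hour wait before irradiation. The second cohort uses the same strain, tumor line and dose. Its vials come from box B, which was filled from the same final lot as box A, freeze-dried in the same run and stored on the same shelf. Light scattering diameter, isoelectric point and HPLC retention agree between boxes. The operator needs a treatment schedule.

The usual practice is to keep the established interval when routine checks agree. Its weakness appears after metal exchange, acid treatment or repeated ultrafiltration, when a 1–2 nm shift near the renal threshold can escape those checks and delay clearance. Such material needs Taylor dispersion sizing and its own time course. Box B, however, holds the very lot already measured, with no further processing, so the usual practice applies.

1. Record the lot number and release results. These link the cohort to the measurements that justify its timing.

2. Reconstitute the vials as you did for box A. Using the same diluent, concentration and standing time keeps the injected material comparable.

3. Inject the established dose, staggering the animals by the time each needs on the irradiator. This gives every mouse the same wait.

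4. Irradiate four hours after each injection. That interval was chosen for this material, dose and model, so no additional sizing or biodistribution work is needed.

5. Log the actual injection and beam times, so that any delays can be traced during analysis.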